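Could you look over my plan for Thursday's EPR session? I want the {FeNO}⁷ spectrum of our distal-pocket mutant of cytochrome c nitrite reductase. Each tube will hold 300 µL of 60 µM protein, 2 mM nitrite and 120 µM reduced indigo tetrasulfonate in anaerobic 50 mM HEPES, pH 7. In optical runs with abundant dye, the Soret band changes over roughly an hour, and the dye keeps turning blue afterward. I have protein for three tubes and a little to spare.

The dye keeps oxidizing after the heme has settled. Provided oxygen is excluded, that suggests turnover: your mutant releases NO and spends electrons replacing it. Two equivalents of dye cannot sustain this, so expect only a third to a half of the possible signal unless you supply free NO to reverse the loss.

1. Dissolve diethylamine NONOate (DEANO) to 20 mM in oxygen-free dilute NaOH, keeping the pH at least 11.
2. Mix all three samples as planned and wait 30 minutes. Freeze one as a reference.
3. Give each of the others 27 µL of DEANO, which is 30 equivalents and dilutes the protein to 55 µM.
4. Leave them capped for 60 minutes, then freeze anaerobically. Your slow Soret change probably reflects proximal ligand loss, which extra dye is unlikely to hurry.
5. Compare double integrals with Cu-EDTA near 100 K at nonsaturating power.

Look for a similar line shape with about one spin per active site. Full occupancy is not established for every mutant, so confirm the timing optically with your spare protein.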